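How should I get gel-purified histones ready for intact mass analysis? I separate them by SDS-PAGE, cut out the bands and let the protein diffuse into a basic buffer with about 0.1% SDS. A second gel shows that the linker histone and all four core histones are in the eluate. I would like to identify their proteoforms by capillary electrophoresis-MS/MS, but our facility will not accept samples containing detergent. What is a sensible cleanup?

A quick acetone precipitation could have you reporting that H1 is absent and that your core histones carry extra modifications. From this buffer it favors H4, can leave H1 undetectable, and can create satellites spaced by +98 Da, probably because base condenses acetone into products that react with protein. Neither ice nor a shorter incubation reliably prevents this.

Use trichloroacetic acid (TCA), which retains H1 in a pellet you can redissolve. Drip 33 µL of 100% (w/v) TCA into 100 µL of eluate, giving about 25%. Invert, leave on ice for 30 minutes, and spin at 10,000 × g for 10 minutes at 4 °C. Wash twice with 500 µL of ice-cold acetone, which should be safer now that the pellet is acidic. Air-dry, dissolve in LC-MS water and vacuum-dry. Only then add 50 mM ammonium acetate, pH 9.

The evidence is limited, so process a five-histone standard first. Compare its spectra with untreated material to confirm that H1 survives and no new +98 Da series appears.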